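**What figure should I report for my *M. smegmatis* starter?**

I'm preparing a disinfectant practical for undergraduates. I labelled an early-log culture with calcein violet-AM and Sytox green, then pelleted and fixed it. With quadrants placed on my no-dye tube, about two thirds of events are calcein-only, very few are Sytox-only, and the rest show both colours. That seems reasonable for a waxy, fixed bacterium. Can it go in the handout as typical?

I would regate first. Poor loading or calcein leakage would leave cells dim in the violet channel, yet your missing third is calcein-positive. Live cells pick up a little Sytox background, which a no-dye tube cannot reveal, so your quadrant line may be slicing through them.

Keep the calcein cutoff from that tube, with over 95% of its events double-negative. Then open the dual-stained healthy sample and draw a polygon that takes in the full Sytox spread of its live cluster. Define dead cells using a dual-stained, heat-killed aliquot, and leave the remaining upper area as double-positive. Use single stains to check spillover.

Gated this way, exponential *M. tuberculosis* H37Rv is around 90–95% calcein-only and 0–5% Sytox-only even after fixation. That is only a starting guess for your species, so test whether blends containing 0, 25, 50, 75 and 100% killed cells come back correctly.

If a separate double-positive population persists, repeat with a fresh subculture. Older cultures drift into that region while still forming plenty of colonies.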